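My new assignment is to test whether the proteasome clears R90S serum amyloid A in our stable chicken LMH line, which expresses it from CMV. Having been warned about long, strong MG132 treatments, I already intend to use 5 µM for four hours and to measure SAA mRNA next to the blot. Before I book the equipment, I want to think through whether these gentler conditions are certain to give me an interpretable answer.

They aren't certain to. What I can count on is that 50 µM for 24 hours depresses SAA mRNA in this system and strips much of the protein from both cells and medium. If toxicity is responsible, easing off might help. But the cause is unresolved, and a dose that blocks the proteasome might still reduce the message. My conditions are a sensible first attempt.

I need three things from the same treatment: more polyubiquitin, preserved viability and SAA mRNA matching vehicle. The RNA matters most, so every condition gets DNase and RT-qPCR, with equal input so that I can compare raw reference Cts. I'll depend on lysate, because secreted SAA may be undetectable after only four hours.

If I miss one of those requirements, I can explore 1–10 µM and 2–8 hours, or try epoxomicin under the same scrutiny. I'll book the four-hour run. If it meets all three, I'll read the blot normally, and if the message keeps falling, I'll switch to a short chase.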